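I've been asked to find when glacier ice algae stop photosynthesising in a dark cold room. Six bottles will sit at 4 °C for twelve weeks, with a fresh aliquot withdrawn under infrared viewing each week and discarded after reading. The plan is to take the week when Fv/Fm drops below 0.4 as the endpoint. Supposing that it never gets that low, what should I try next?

The obvious fear is that measuring light would keep the cells going, but the bottles stay dark and measured cells never go back. What bothers me is that the endpoint tracks something that remains, when the question is about something that happens. Components can persist long after they stop delivering, so their persistence exaggerates function. In ageing flies that fly poorly, nerve branches often keep their length while the synapses on them deteriorate, and anyone waiting for shrinkage misses the decline.

I would be waiting in the same way. Fv/Fm describes whichever photosystem II still fluoresces, without testing sustained electron flow. Extending the run could have me claiming months of activity that had already ended.

These algae can stay near 0.5, a normal field value, with no measurable transport. The next thing to try is a rapid light curve, and I should include it from day zero: nine 20-second steps to about 3,500 µmol photons m⁻² s⁻¹ on each weekly aliquot. My endpoint becomes undetectable transport, once a filtered blank and active algae confirm that the instrument works. That wouldn't prove the cells dead. For any week with only Fv/Fm, I'll write that variable fluorescence persisted, without calling the algae active.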